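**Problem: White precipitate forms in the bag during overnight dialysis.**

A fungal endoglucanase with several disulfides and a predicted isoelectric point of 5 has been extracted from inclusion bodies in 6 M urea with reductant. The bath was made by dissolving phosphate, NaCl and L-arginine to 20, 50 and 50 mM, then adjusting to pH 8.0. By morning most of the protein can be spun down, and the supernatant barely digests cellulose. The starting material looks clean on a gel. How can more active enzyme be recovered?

**Possible cause:** The final pH adjustment may have removed part of arginine's benefit. The free base takes this buffer to roughly pH 10–10.5, which may increase repulsion between protein molecules and speed disulfide exchange. A recipe's "pH 8" may describe only the phosphate before arginine goes in.

**Remedy:** Compare corrected and uncorrected buffer on a small scale.

1. Set 20 mM phosphate, 50 mM NaCl to pH 8.0 first. Add 8.71 g/L arginine free base, record the pH when cold, and **leave it uncorrected**. The hydrochloride will not give the rise.
2. Bring two separate portions to pH 9 and pH 8 with HCl. If protein is plentiful, also prepare arginine-free carbonate buffer at the uncorrected pH to test alkalinity alone.
3. Stir the reduced protein on ice. Slowly double its volume three times, with buffer containing 2 M, 1 M and 1 M urea, giving 4, 2.5 and 1.75 M. Add half a volume of urea-free buffer with 0.2 M arginine, ending at no more than 0.5 mg/mL protein.
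4. Dialyse one small bag in each cold bath for about 16 hours, then for 6–12 hours in fresh buffer.
5. Measure turbidity at 340 nm, soluble protein after spinning, and specific activity at one assay pH. Look for disulfide-linked oligomers on a non-reducing gel. Select for total activity, since misfolded protein can stay dissolved.
6. After folding, try an aliquot in storage buffer before transferring the rest.

Test glutathione separately, as good early recovery can give way to precipitation.

**Limits:** The evidence is qualitative and comes from one protein, and many others fold well near pH 8, so let your own comparison decide. Use fresh urea and keep alkaline exposure cold and short to limit carbamylation, deamidation and disulfide damage. Do not use this remedy for alkali-sensitive proteins or those with isoelectric points near 10.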